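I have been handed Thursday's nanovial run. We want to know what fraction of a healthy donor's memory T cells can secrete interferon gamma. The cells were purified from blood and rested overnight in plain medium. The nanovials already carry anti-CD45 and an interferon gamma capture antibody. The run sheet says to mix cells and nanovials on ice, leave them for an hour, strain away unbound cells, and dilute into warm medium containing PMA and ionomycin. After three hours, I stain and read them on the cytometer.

Does anything need adding before I load? The crowded mixing step causes trouble when cells arrive already secreting, as plasma cells do. Even on ice, they release enough product to mark their neighbors' nanovials, and no wash takes it off again. With those cells, I would put soluble antibody against the product into the suspension first, then rinse it away before warming.

My T cells are resting, though, and they first meet the stimulus after straining. While they are packed together with the nanovials, they make essentially no interferon gamma. A soluble blocker would have nothing to intercept, so I will leave it out.

The three hours also make sense. A half-hour window suits cells that pour out antibody from the start, whereas mine need time to switch on cytokine production.

I will follow the sheet as written and include our usual unstimulated tube to set the gate. Then I will report the percentage of nanovials holding one live T cell that fall above it.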